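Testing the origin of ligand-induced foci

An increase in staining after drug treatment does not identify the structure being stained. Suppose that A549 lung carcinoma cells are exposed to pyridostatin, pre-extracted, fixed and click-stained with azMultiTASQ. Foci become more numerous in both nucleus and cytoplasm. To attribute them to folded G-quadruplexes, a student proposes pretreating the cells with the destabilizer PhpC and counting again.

The telling detail is that azMultiTASQ is applied after pre-extraction and fixation. PhpC can diminish the signal in other assays, yet here it may increase foci about 1.5-fold in the nucleus and over fourfold in the cytoplasm. Doubly treated cells can consequently look no better protected than cells given pyridostatin alone. Destabilization must be sought as a smaller rise above a PhpC-only baseline.

Four samples are required: vehicle (V), ligand (L), PhpC (P) and both (PL). PhpC, at 20 µM, is added one hour before a four-hour ligand exposure, for which 2 µM is a starting dose. Mean counts in each compartment give

R = (PL/P)/(L/V).

When L/V clearly exceeds unity, R below unity indicates suppression, and log R is tested across independent experiments. The increment PL − P should also fall short of L − V, without saturation of the count, because an elevated baseline alone compresses ratios.

Since these expectations rest on little evidence, P/V should always be measured and reported.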